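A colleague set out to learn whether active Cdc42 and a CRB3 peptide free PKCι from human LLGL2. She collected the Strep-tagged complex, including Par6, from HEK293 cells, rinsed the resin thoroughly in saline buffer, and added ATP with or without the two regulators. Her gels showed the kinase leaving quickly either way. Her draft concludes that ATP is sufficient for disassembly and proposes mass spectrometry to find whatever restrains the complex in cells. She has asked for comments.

The conclusion is premature. Rinsing can strip the ADP left by catalysis while the proteins stay together. ATP then skips the slow nucleotide exchange that regulators may control, so they appear dispensable.

She should postpone mass spectrometry and preload the resin with 10 µM ADP and 10 mM MgCl₂, extending incubation until ATP-only release stops declining. With no further rinse, she should compare buffer, 100 µM ATP, regulators, and ATP plus regulators, alongside unloaded resin. If preloading suppresses release and regulators restore it, her preparation had hidden their role.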